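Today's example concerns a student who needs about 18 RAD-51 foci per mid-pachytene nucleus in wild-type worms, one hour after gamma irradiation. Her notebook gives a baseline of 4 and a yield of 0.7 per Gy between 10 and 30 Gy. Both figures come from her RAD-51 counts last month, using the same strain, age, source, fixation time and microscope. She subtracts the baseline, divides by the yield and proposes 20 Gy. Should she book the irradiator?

Yes, she should. Ask yourselves what her yield actually measures.

This calculation goes wrong when someone borrows a figure of about two DNA breaks per nucleus per Gy and treats every break as a focus. At one hour, wild-type mid-pachytene nuclei gain only about a third that many RAD-51 foci. You should expect totals near 12 at 10 Gy and 25 at 30 Gy, so a dose chosen from break yields falls well short.

Her figure, however, already describes visible foci under her own conditions. She has made no assumption about breaks, and there is nothing to correct. Eighteen minus four is fourteen, and fourteen divided by 0.7 is 20 Gy, comfortably within her measured range. Tripling that would overshoot her target and take her to 60 Gy, where foci lose their normal preference for the outer thirds of chromosomes.

Laboratories do not all find the same response, so check your own before borrowing her numbers. She can go ahead at 20 Gy, with her usual unirradiated control, and verify the count.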